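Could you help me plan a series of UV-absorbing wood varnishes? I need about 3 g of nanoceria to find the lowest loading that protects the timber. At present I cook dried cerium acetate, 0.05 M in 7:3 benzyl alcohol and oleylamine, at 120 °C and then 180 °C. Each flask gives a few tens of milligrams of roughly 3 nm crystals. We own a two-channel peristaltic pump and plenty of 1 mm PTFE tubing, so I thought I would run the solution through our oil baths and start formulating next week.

Your varnish series depends on using the second pump channel for water and allowing that water to boil. The solution by itself will plug the hot tubing. Steam seems to prevent this by driving the organic droplets forward, so do not restrict the outlet to suppress it.

1. Set up the channels to deliver 2 mL/min of solution and 1.5 mL/min of water to a room-temperature tee.
2. Lead the stream through 3 m in each bath and a further 3 m for cooling. Clamp the end in a vented bottle behind the hood shield.
3. Recover the yellow particles beneath the emulsion and wash them with ethanol and cyclohexane. Budget for roughly a gram of powder hourly, checking successive fractions, since little is known about prolonged running.
4. Determine the oxide fraction by thermogravimetry, expecting around 0.8, and divide each target ceria mass by it when weighing.
5. Check size by microscopy. The crystals should be uniform but about twice their present diameter, so prepare every loading from flow material and reassess varnish clarity.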